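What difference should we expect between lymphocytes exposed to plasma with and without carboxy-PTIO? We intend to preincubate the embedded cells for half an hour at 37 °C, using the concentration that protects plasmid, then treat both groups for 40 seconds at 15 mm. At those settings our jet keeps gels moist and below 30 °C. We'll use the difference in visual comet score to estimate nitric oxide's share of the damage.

Most people would first worry about heating or drying, but your gels stay cool and moist, so that can be put aside.

What catches my attention is that one subtraction has to represent everything an added chemical does. Whenever a probe can both prevent and produce the measured effect, the difference reports only the balance. Testing it on purified material shows the prevention, while missing harm that depends on the workings of a cell.

In your case, breaks that carboxy-PTIO causes during preincubation would offset those it prevents under the jet. The difference could shrink, vanish or reverse, and you'd assign nitric oxide too small a share.

Be prepared for a score near 60% in the scavenger group whether or not you ignite the plasma, because the compound alone can do that to embedded lymphocytes. It isn't a universal finding: elsewhere, with other cells and damage markers, it appears innocuous or protective.

Find out by scoring unexposed cells after the same half hour in scavenger, vehicle or buffer, with a positive control. If the scavenger raises the baseline, find a milder condition that still protects plasmid, or use another compound. Then collect zero and several exposure times in at least three independent experiments, and compare the rises only if both baselines are low and similar. Don't try to subtract away a high baseline, since a flat, badly damaged series would then appear perfectly protected. In that event, report the reagent damage and leave nitric oxide's share undetermined.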